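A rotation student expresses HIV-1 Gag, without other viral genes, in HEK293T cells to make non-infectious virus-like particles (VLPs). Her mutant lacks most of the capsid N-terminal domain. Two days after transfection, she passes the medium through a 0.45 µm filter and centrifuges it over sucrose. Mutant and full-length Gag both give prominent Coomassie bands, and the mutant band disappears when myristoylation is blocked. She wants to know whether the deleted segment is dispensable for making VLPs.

**Question 1. What can she conclude so far?**

She can say that the mutant is released in pelletable form, with VLP formation undetermined. Assembly-defective Gag can give a prominent band without any recognizable particles. The likely but unproven reason is that aggregates leave on membrane fragments, which pass the filter and sediment. Such shedding could also require myristoylation, and vesicles could protect Gag from protease, so neither test resolves the issue.

**Question 2. What experiment would answer her question?**

She needs to look for particles by thin-section electron microscopy. She should run mutant, full-length Gag and empty vector together in her own system, since proviral findings may not carry over. Using one detection method for pellets and lysates, she calculates release of pelletable Gag as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).

Whatever that value is, she fixes the producer cells at the 48-hour harvest and inspects their plasma membrane, cytoplasm and surroundings across independent transfections. The full-length control should display dense spheres roughly 100 nm in diameter. If sections and gels conflict, she also images the pellet, where scarce or misshapen particles may turn up.

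**Question 3. How should she read the possible outcomes?**

| Pellet band | Images | Suggested meaning |
|---|---|---|
| Present | Spherical buds and free particles | VLPs form. |
| Present | Only wide, dense membrane patches | Assembly is defective. |
| Weak or absent | Tethered particles | Scission is impaired. |
| Weak or absent | Intracellular particles | Targeting is impaired. |
| Absent despite expression | No structures | Assembly fails early. |

Only the first outcome supports calling the segment dispensable. The second means it is required for recognizable VLPs under her conditions, although misfolding could explain this as well as lost assembly contacts. That outcome is sparsely documented and its frequency is unknown, so she should let her own images decide.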